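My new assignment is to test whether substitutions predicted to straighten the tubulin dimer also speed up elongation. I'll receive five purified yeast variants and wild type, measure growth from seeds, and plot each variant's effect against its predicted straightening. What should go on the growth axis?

An active tubulin that favors assembly can give no usable seeded growth where wild type grows well. Using one concentration could therefore cost me my most interesting variants.

I'll titrate each one pure, down to far below the wild-type range, with wild type alongside. Slopes of rate against concentration let me compare ranges that don't overlap.

Any variant that grows nowhere gets a trial 1:1 with wild type at matched totals, with its wild-type half as a control, though that may not rescue it. I'll list those rates separately as blend rates and plot only pure-protein slopes.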